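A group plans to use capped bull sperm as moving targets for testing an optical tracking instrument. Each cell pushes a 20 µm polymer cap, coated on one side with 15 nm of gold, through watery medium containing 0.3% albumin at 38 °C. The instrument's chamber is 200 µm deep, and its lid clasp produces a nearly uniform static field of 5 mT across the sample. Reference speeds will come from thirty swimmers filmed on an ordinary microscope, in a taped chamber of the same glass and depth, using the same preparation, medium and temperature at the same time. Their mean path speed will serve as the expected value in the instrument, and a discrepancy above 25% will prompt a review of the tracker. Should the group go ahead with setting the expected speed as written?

The reference is valid if the swimmers move at the same speed in both chambers, and the clearest stated difference is the 5 mT field.

A cap containing nickel or iron could align with such a field and change a swimmer's course or speed. These caps, however, are polymer and gold, both only feebly magnetic. A nearly uniform field supplies almost no pulling force, and diamagnetic alignment of sperm requires far stronger fields. A static field causes no induction heating, while currents induced by swimming through it are negligible.

The gold can also absorb light, so intense illumination could warm the caps. Nothing described involves a focused laser, though, and at ordinary imaging intensities water carries heat away from objects this small very effectively.

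The caps slow the cells through drag, but they do so equally in both places. Matching the glass and depth matches the wall effects, and the same albumin limits sticking in each. Using one preparation at the same time and temperature accounts for ageing and thermal effects. Tape is particular to the reference chamber, but it touches only the edges of the sample, leaving little opportunity for anything from the adhesive to diffuse across millimetres during brief filming.

Sampling noise is unlikely to reach the threshold. If individual speeds vary by an illustrative 30%, the mean of thirty has a standard error of 30%/√30, or about 5.5%. Comparing it with a similar sample in the instrument gives 5.5% × √2, or about 7.8%, comfortably below 25%. Differences in frame rate or smoothing can alter measured path speed, but a large discrepancy of that kind is a proper subject for the tracker review.

The group should go ahead as written. A correctly working tracker is very likely to agree with the reference mean within 25%.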